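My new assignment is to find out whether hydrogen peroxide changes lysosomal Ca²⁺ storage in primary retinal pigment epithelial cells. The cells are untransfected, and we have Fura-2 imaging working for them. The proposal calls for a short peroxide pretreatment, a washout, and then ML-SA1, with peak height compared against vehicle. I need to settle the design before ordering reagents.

That peak depends on how readily TRPML1 opens as well as on how much Ca²⁺ is stored. In TRPML1-overexpressing cells, an hour of 10 μM CCCP makes the ML-SA1 peak bigger while the GPN response gets smaller. Sensitization by reactive oxygen species probably accounts for the bigger peak. That result doesn't establish what peroxide does with native channels, so I need to check.

I'll add GPN, which releases Ca²⁺ without needing TRPML1 and roughly reflects the store. Each probe gets its own sister coverslip so that neither depletes Ca²⁺ for the other. I'll image in Ca²⁺-free solution with 1 mM EGTA, keep ML-SA1 submaximal, and confirm that both probes give clear, unsaturated vehicle responses. Then I'll compare peroxide with vehicle in at least three experiments.

If the responses change differently, I'll have shown divergence, but not a TRPML1 leak or any other cause. If they track together or don't change, I'll need lysosomal current recordings before excluding sensitization. I'm ordering both probes, doubling the coverslips, and reporting both responses.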